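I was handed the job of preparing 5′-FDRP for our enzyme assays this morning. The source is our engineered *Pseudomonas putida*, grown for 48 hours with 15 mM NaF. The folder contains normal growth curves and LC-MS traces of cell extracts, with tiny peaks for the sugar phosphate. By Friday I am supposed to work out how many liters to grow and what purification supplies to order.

I can't size anything from those extracts. The charge tempts me to harvest cells, but this product should be mostly in the broth. Good growth doesn't exclude fluoride damage to membranes, though export could also be responsible. I'll run one small flask and assay medium, wash and pellet, taking concentration times volume over spike recovery for each. My target amount divided by the recoverable amount per liter gives the batch size. I'll probably be purifying from submicromolar supernatant, so the order waits until I've confirmed the split.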